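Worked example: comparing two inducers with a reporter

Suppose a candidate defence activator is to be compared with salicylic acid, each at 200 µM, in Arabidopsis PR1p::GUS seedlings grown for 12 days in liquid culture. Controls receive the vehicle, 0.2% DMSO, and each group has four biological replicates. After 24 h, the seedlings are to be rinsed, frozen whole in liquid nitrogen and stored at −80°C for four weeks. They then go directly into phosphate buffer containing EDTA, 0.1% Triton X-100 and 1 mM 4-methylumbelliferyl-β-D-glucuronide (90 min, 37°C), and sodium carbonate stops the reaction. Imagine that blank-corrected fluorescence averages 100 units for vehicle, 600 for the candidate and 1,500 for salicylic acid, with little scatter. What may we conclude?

GUS cleaves the glucuronide to release 4-methylumbelliferone, which fluoresces strongly once carbonate raises the pH. With substrate in excess, fluorescence after a fixed incubation reflects the amount of enzyme, and hence how active the PR1 promoter was during treatment.

We might first ask whether four weeks in the freezer could have altered the result. GUS is a robust enzyme that keeps well in tissue at −80°C, and these samples are thawed only once, directly into assay buffer. Freezing also ruptures membranes, which helps the Triton give the substrate access to the enzyme without grinding. All groups share this handling, so any modest loss of activity would leave their ratios essentially intact.

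The values can therefore be compared directly. The candidate gives 600/100, or six times the vehicle signal, and salicylic acid gives 1,500/100, or fifteen times. The candidate thus reaches 40% of the salicylic acid signal. Counting only the increase above vehicle, it achieves 500/1,400, or about 36%. With little scatter among four biological replicates, these differences are convincing, and the vehicle control accounts for the DMSO. They describe the response at one dose and time, whereas ranking potency would require dose-response curves.

We conclude that both compounds activate the PR1 reporter. At 200 µM and 24 h, the candidate is a clear but weaker inducer, giving sixfold induction against fifteenfold for salicylic acid.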